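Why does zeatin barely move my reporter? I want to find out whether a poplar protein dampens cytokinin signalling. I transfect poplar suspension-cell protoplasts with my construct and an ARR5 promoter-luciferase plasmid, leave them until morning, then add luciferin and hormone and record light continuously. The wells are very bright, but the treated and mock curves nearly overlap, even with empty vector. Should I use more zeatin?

**Best answer:** Your light reflects all the active luciferase present, including whatever built up before treatment. In Arabidopsis suspension protoplasts, overnight waiting raises that background and masks most induction. Start reading about six hours after transfection and add zeatin an hour later. Also co-express a B-type regulator such as ARR2, because the endogenous ones appear limiting and the reporter alone leaves little to inhibit. Compare the zeatin-minus-mock area under the curve with and without your protein. Poplar may differ, so first try several start times and ARR2 doses.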